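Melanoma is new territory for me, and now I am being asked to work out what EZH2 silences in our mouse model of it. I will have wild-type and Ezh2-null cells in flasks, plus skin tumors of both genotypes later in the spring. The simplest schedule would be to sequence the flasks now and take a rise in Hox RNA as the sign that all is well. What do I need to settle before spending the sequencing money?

That schedule assumes a flask responds as a tumor does. In KRAS G12D, Trp53-null mouse lung adenocarcinoma, the assumption fails: Ezh2 loss turns Hox genes up in monolayers and leaves them off in tumoroids and tumors, although Foxp2 climbs in all three. For melanoma I have to treat agreement between formats as an open question.

A plate of RT-qPCR is cheap beside a misleading sequencing run. I'll confirm excision by PCR, then measure Foxp2 and several Hox genes in both genotypes, using cultured cells and cells freshly sorted from the skin tumors. Each null sample gets compared with wild type from the same source.

Foxp2 is my first guess for a gene that will rise in both, and whichever gene does so becomes my positive control. A Hox increase confined to flasks won't qualify.

So I'll hold the money until spring and start tumoroids in the meantime. After that plate, I'll sequence tumoroids alongside sorted melanoma cells and take my candidates from the genes significantly upregulated in both.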